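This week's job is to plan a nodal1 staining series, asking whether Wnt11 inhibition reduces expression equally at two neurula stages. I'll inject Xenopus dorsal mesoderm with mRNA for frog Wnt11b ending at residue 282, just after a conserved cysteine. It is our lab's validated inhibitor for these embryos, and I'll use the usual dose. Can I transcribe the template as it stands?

Any loss of staining will come from a shortened Wnt interfering with normal signaling, so the inhibitor has to work. That becomes a worry when an endpoint is copied to another protein: human WNT11 cut at the frog-aligned position is weak as mRNA in Xenopus and needs to end 12 residues earlier.

But I'm transferring nothing. This is the frog construct itself, in the conditions where it is validated, and that same trim would weaken it. I'll transcribe the existing template and inject with our usual controls.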